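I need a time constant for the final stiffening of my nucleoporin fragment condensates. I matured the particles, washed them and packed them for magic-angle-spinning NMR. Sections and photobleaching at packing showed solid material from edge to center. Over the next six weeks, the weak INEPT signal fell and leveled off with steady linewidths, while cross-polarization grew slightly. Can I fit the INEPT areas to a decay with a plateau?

Yes, you can. A decay becomes misleading when droplets keep a liquid interior. There, solid can appear within hours, yet INEPT can sharpen and rise even after cross-polarization plateaus, probably through faster tumbling. Your particles were already solid to the center, so that liquid pool is absent.

Fit A(t) = P + B × exp(−t/τ), where P is the plateau and B is the amplitude, and report τ for the loss of mobile signal. Fit cross-polarization separately. Aging results differ among labs, so check the residuals, allowing about 10% variation between sessions.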